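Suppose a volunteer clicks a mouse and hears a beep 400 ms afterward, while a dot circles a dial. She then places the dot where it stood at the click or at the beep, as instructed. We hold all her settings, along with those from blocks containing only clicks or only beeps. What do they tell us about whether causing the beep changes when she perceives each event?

Start by assuming that perception never changes. Measured from the click, her sensed times are A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO), where d is the delay and the baselines supply the biases b and variances v.

Now let her report the wrong event with probability p. Her mean click report becomes

(1 − p)bA + p(d + bO).

Subtracting baseline leaves p(d + bO − bA). By symmetry, the beep moves equally far backward. Thus p = 0.03 yields about 12 ms of apparent attraction per event, and means cannot distinguish this from perceptual binding.

The distributions carry more information, because mistaken reports cluster at the other event. Writing fA and fO for the two normal densities gives

click reports: (1 − p)fA + p·fO

beep reports: (1 − p)fO + p·fA.

Keep the distant reports and choose p to maximize the summed log density. Compare AIC with the null, p = 0, and with causal-inference models, which integrate the signals according to how probably they are linked. Differences under about 2.5 are ties. A causal-inference win supports a perceptual reading, although a mixture win does not prove binding absent.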